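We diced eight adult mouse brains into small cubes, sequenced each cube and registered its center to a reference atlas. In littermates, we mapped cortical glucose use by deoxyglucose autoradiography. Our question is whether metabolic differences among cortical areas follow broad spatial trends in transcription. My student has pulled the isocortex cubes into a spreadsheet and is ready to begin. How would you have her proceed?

Trends estimated from that spreadsheet could miss the axes you care about and make metabolism look less related to transcription than it is. Isocortical cubes resemble one another, while the cubes left behind carry strong contrasts that can reveal directions shared across the brain. Partial least squares (PLS) against position can exploit those contrasts because it favors gene combinations that covary with location.

First, and most important, have her restore every cube, including brainstem and cerebellum. She should remove mouse effects across each entire brain, leaving differences between structures intact.

Second, she should build a centered expression matrix X and a standardized coordinate matrix Y from (|x|, y, z), with x measured from the midline.

Third, she should reserve 30% of cubes for testing and select the PLS component count on the rest by repeated tenfold cross-validation of position prediction. Leaving out whole mice checks that it generalizes.

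Fourth, she should refit on all cubes and compute scores T = XR from the fitted rotations R. Rostral-caudal and dorsal-ventral patterns are likely, but the third, medial-lateral gradient of humans may not appear in mice.

Fifth, she can finally take the isocortex rows. She should interpolate their scores onto the cortical surface with distance weights, choose smoothing by predicting withheld scores, and average scores and glucose use over the same areas.

Sixth, she should regress glucose use on the retained scores together, comparing against coordinates alone and a spatial null. Surrogate maps with matched autocorrelation can replace spin tests if she lacks a spherical surface.

Seventh, she should rerun the PLS on isocortex alone and bootstrap the R² gap. Evidence for the gain is limited to one human atlas, where sample numbers may contribute, so it needs checking in mice.

Last, she should refit on genes shared with another adult mouse dataset, project those data and correlate regional scores.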